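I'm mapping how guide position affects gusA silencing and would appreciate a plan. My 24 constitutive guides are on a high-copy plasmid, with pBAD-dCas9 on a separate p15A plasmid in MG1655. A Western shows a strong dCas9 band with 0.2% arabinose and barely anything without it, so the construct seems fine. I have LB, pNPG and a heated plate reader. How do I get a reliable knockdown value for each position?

Start with the condition that gave the faint band. Very little dCas9 is needed, and uninduced pBAD can deliver around 100-fold silencing. The dose behind your strong band also shuts down much of gusA expression, which would flatten your position map even with an arabinose-matched reference.

On day one, check that your two-plasmid system leaks enough, as single-plasmid behavior may not carry over. Take several early, non-template-strand guides and an empty guide vector. Dilute them 1:50 into LB with both antibiotics and 1 mM pNPG, adding no sugar. Grow an extra empty-vector culture without pNPG.

After three hours at 37°C, wash, read OD600, and treat with SDS and chloroform. Follow hydrolysis of 1 mM pNPG at 405 nm, using equal cell volumes. Knockdown is the induced empty vector's linear slope per OD divided by the guide's.

You want the two controls about 100-fold apart, with good guides near the lower one. If you see that, measure all 24 identically on day two. If repression is uniformly poor, introduce arabinose in very small increments, staying below any dose that lowers the induced control.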